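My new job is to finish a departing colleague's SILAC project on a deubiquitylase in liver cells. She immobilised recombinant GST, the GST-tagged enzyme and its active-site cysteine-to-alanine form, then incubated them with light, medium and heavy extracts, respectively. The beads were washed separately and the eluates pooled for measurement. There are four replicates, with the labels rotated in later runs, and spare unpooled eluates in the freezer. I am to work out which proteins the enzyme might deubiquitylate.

My first instinct is to sort on the mutant-to-wild-type ratio, but that assumes the mutant's active site was available. Although the bait went in clean, the extract supplied free ubiquitin. An alanine mutant can hold that ubiquitin and lose a substrate that wild type binds, which would turn the expected ratio upside down.

What I need most, then, is the GST channel. After sorting out the label rotation, I'll test wild type/GST and mutant/GST independently and accept proteins passing either at twofold and a 5% false discovery rate. I'll annotate them with log2(mutant/wild type), subtracting the same log ratio for the bait, measured from its unlabelled peptides in the unpooled eluates. A protein with a reliable wild-type signal and an empty mutant channel remains a candidate.

I can't assume this enzyme is blocked, since support for that mechanism is slim and many traps work. I'll blot the spare eluates for ubiquitin. Prominent 8–17 kDa bands confined to the mutant would make me pursue wild-type-only binders first. Every candidate will still need a direct cleavage assay.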